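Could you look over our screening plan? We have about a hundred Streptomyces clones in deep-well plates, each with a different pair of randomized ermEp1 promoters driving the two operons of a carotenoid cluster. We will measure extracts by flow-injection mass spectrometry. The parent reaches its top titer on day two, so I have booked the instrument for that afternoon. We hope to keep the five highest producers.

Move the harvest to about 90 h. Although ermEp1 derivatives are called constitutive, they can start production roughly half a day later than native promoters and sustain it for days longer. A screen on day two could discard your eventual winners. Extract some parent wells on day two as well, so that your benchmark is its true peak.

Choose clones by product, and do not be surprised by many blanks. A strong promoter paired with a modest one may beat two strong ones.

Regrow the shortlist and parent in triplicate, using separate wells for each harvest. Measure each carotenoid and dry biomass every 12 h for at least 96 h, with extra harvests between 12 and 30 h. Keep going until accumulation stops, then rank the maxima.

For the finalists, follow each promoter with a reporter in the same host and medium, and build single replacements to check operon balance.

The delay has little support beyond one cluster and host, so let these curves decide the timing of future screens.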